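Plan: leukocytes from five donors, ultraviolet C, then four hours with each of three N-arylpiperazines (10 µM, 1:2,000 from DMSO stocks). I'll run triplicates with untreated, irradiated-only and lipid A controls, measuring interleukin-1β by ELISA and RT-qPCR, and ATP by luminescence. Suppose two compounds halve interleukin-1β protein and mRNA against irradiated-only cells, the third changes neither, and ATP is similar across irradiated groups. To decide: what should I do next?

I notice there is no vehicle-only group, so could DMSO be lowering interleukin-1β? At 1:2,000 it is 0.05%, well below the roughly 0.5 to 1% where I would expect trouble in primary leukocytes. Better still, the third compound carries the same DMSO and changes nothing. For solvent to explain the halving, that compound would have to cancel it exactly in both protein and mRNA, which is unlikely.

Next I consider that ATP viability assays work best on uniform cultures with steady ATP per cell. Mixed leukocytes aren't uniform, and losing monocytes, which are major interleukin-1β producers, could barely move the total. But that would require two compounds to kill about half of them selectively within four hours, without a rise in released cytokine. That is possible, though less likely than reduced expression. The compounds go on after irradiation, so they cannot be shading the cells.

I would take the two active compounds forward as suppressors of interleukin-1β expression in irradiated leukocytes, without gross toxicity. My next experiment would be a concentration-response series, roughly 0.1 to 30 µM, with matched DMSO throughout, the third compound as an inactive comparator and a monocyte viability stain. Testing them against lipid A stimulation would then show whether the effect extends beyond ultraviolet injury.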